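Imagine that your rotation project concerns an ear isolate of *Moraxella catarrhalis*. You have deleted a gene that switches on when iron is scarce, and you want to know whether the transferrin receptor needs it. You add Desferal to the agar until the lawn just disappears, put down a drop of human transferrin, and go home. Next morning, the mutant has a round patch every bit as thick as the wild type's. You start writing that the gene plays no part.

Now, what would you have seen if you had deleted TbpA, the receptor itself? Quite possibly the very same patch. At around 20 micrograms of Desferal per millilitre, these bacteria can get by through a route involving another transporter, CopB. We think a little iron escapes from transferrin, although that is an inference.

So let the receptor mutant choose your concentration. Pour a series from 10 to 50, and find the plates on which it stops growing at the spot while wild type still flourishes. That is your working window. On brain heart infusion agar, expect it to begin near 30, but check with your own isolate and carry that mutant through every experiment. If you switch to lactoferrin, find the window again with an LbpA mutant.

Then test your gene at the bottom and the top of the window. Why both? Because near 50, cells without CopB fail too, with their receptor genes perfectly intact. Look only there, and you could mistake a helper for a receptor. A gene that the receptor cannot work without should be needed throughout the window.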